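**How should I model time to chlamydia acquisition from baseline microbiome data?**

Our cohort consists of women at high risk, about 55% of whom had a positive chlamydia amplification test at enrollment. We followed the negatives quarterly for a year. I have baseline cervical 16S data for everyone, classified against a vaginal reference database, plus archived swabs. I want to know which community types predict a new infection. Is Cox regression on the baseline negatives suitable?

A survival model that allows for quarterly testing is reasonable, but first establish who was uninfected at entry. A missed baseline infection detected at month three will look like acquisition, and its effects on the microbiome will look like risk factors.

The infected share of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp]. With your prevalence (p), sensitivity (Se) of 90% to 95% and specificity (Sp) near 1, that is about 6% to 11%.

Search all baseline libraries for C. trachomatis variants, checking that your database can assign them, as vaginal databases sometimes cannot. Don't discard hits because the diagnostic has a better detection limit. That limit says nothing about whether its swab collected the organism.

For negatives with reads, extract archived swabs separately and perform replicate specific qPCR. Most are likely to confirm, although the evidence is modest. Include blanks and women negative on both assays, since similar positivity there would make confirmation unconvincing.

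Count confirmed women as infected at baseline and remove them from the at-risk set. Refit with the original labels as a sensitivity analysis. Sequencing misses many infections, so some may remain hidden.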